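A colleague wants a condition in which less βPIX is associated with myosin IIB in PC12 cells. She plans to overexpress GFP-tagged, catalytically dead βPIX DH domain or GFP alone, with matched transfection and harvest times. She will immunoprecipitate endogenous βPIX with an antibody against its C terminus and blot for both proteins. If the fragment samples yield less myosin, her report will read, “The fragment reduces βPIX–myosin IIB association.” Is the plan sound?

Divide the myosin IIB signal by the full-length βPIX recovered in the same precipitate, so that poor recovery cannot pass for lost association. She should use unsaturated bands, include the usual nonspecific IgG control and compare this ratio with the GFP value across independent transfections. Her antibody binds outside the DH domain, so it will not capture the fragment directly.

This construct misleads people who assume it is inert or dominant negative. In PC12 cells it raises active Cdc42, likely through release of endogenous exchange factors from myosin inhibition. Since laboratories differ in what they find, anyone using it in those roles should first test Cdc42 activity and myosin association against the tag.

Her plan already treats the fragment as an intervention, uses GFP as the baseline and claims only a change in association. The fragment might compete for myosin directly, or activated Cdc42 might separate the complex, but less myosin per βPIX means reduced association by either route. The plan is sound, and she should run it as proposed.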